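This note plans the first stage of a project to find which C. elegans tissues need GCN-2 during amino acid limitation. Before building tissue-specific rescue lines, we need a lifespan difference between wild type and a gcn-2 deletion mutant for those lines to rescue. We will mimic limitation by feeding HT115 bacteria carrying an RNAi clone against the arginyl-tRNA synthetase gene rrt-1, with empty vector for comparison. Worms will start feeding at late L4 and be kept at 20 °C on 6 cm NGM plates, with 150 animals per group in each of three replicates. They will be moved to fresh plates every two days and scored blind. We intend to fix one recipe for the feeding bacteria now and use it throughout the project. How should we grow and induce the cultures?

My first thought is the usual recipe, with ampicillin-selected cultures induced on plates containing 1 mM IPTG. That aims for strong knockdown. Here, though, I need a difference between genotypes, and the target is essential, so induction sets the severity of the limitation.

Partial loss of RRT-1 should raise uncharged arginine tRNA and activate GCN-2, helping wild type adapt while the mutant cannot. Severe loss would restrict translation whether or not GCN-2 is present, and might give both strains much the same lifespan. Too little knockdown would also leave nothing to rescue. The strongest induction therefore need not give the widest gap.

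Does anything in the design remove that risk? Starting at late L4 avoids larval arrest, and existing enzyme provides a buffer, but adults still need protein synthesis for weeks. Fresh plates every two days sustain the knockdown. Large groups and blind scoring improve precision, but cannot recover a difference that the dose has erased.

Could I simply choose weak induction? Leaky expression in HT115 can produce appreciable RNAi, while heavy induction burdens the bacteria, so I cannot predict knockdown from IPTG alone. Effects of IPTG and antibiotic on the food are largely covered by matched empty vector, but the useful dose remains unknown, and every rescue line will depend on it.

I would therefore fix the recipe only after one small induction pilot. I would grow fresh colonies overnight at 37 °C in LB with 100 µg/mL ampicillin, subculture to mid-log phase without IPTG, and concentrate to a fixed density. I would seed equal volumes on ampicillin plates containing 0, 0.01, 0.1 or 1 mM IPTG and leave them for 24 hours at room temperature. Both genotypes would be followed for lifespan at each level, with about 50 worms per group and matched vector controls.

I would adopt the level at which the genotypes differ most in their response relative to vector, then confirm it in the three full replicates. I expect the mutant to fare worse under partial knockdown. I am only moderately confident that submaximal induction will win, but confident that the comparison should precede fixing the recipe.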